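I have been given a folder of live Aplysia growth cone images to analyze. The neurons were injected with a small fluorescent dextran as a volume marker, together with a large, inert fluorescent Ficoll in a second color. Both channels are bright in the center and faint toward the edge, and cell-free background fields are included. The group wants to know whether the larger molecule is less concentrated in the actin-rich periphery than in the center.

My first thought is to divide by dextran, but I should consider whether anything in the numerator is stuck to cell structures. That matters when fluorescent DNase I is used to map G-actin, because it also labels pointed ends and mitochondria. For that stain I would permeabilize sister cells alive, fix them, and measure what remained in each region, since a large central residual can hide some peripheral enrichment.

Here, though, the numerator is inert Ficoll carrying its own dye. There is no binding probe to pick up additional targets, so its fluorescence reports the very molecule we care about. Extraction would simply wash both tracers away. The ordinary ratio is the right analysis.

I will subtract background from each channel, mask pixels with negligible dextran, and calculate R = Ficoll/dextran for both regions. Then I will take R(periphery)/R(center) for each cone, which cancels the amounts injected, and summarize across cultures. Values below one will mean that Ficoll is depleted peripherally relative to the space the small dextran can reach.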